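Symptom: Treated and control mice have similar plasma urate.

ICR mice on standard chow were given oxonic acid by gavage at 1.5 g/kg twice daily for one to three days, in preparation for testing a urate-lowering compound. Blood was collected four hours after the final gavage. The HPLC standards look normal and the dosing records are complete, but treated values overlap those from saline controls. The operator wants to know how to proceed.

This pattern can arise with correct dosing, because the regimen appears to inhibit uricase only partly and the remaining enzyme goes on removing urate. A small or earlier rise is also possible. The doubling or tripling suggested by injection protocols is not a sound expectation here.

1. Reset the expected treated-to-saline ratio to about one for these conditions. Borrow effect sizes only when species, strain, route, dose, duration, purine intake and sampling time all match.

2. Choose a candidate regimen. Adding 1.5 g/kg inosine to each dose gives roughly 120 µM, which is only low-normal for a human. Alternatively, try oral potassium oxonate alone at 250 mg/kg daily for seven days. This can raise serum urate in male Kunming mice fasted before sampling, but check for kidney injury and establish the size and timing of the rise yourself.

3. Run a pilot, which is the most important step. Include saline and inhibitor alone, plus inosine alone and the combination if you use the precursor. Sample at about one, two, four and eight hours to separate a missed peak from no effect.

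4. With inosine, judge urate's effects by comparing the combination with inhibitor alone. Use the inosine group to detect the precursor's own actions.

5. Calibrate so that saline and inhibitor-only samples are quantifiable. For the combination, begin with an upper standard near 300 µM (1 µg/mL is 5.95 µM), then adjust both ends.

6. Dilute plasma at once in ice-cold 5% perchloric acid and measure within a day. Make fresh urate stocks at about 0.5 mg/mL, since alkaline 5 mg/mL stocks can crystallize during long refrigeration.

7. Measure urate in any tissue you intend to study, because it may stay flat while plasma rises. Expect plasma to fall toward baseline one to three days after dosing ends.

These expectations rest on limited evidence, and other laboratories' results are mixed, so verify them locally. Do not extend them to injection, chronic feeding, purine-rich diets or rats.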